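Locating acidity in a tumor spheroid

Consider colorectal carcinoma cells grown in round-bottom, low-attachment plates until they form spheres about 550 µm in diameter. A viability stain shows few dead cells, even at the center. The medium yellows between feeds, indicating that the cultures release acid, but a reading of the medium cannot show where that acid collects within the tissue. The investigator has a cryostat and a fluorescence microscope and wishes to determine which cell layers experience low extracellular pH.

These layers can be marked with fluorescent pH-low insertion peptide (pHLIP), which inserts into membranes under acidic conditions. One might expect such a peptide to stain the surface and fade inward. After a long incubation, however, the core is much brighter than the rim. The likely explanation is that inserted peptide stays in place, allowing a limited supply to build a strong signal.

Three zones result. The outer 50 µm is moderately bright, apparently through adsorption. A trough follows at roughly 50-100 µm, where adsorption is lower and acidity is still too weak for much insertion. Beyond it lies the bright, acidic core.

The procedure has five steps.

1. Select spheroids of roughly 500 µm or more with minimal necrosis, since dead tissue can interfere with labeling.
2. Incubate them intact for 24 hours in 2 µM fluorescent pHLIP variant 3. Give parallel spheroids K-pHLIP, a control incapable of acid-driven insertion.
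3. Wash, fix with 4% paraformaldehyde, and prepare 5 µm cryosections through the equator. Glancing sections may contain no core.
4. Subtract background and average the intensity in 20 µm depth bins. Coarse bins can conceal the trough.
5. Identify the acidic compartment where the probe climbs past the trough while the control stays low. For different dyes, a reasonable correction is S(d) = P(d) − K(d) × P(rim)/K(rim), with P and K denoting probe and control intensities at depth d.

To recover the cells, label unfixed spheroids with both peptides, dissociate, and sort the pHLIP-positive, control-negative population with spectral compensation. Omitting the control lets rim cells contaminate this fraction. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts relative to pHLIP-negative cells offers indirect support.

The profile is established in only one colorectal line and may differ with brief incubations, other variants, or small or necrotic spheroids. A dim core calls for varying incubation time to test delivery and size to test acidification. Numerical pH requires separate calibration.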